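How can something be plentiful and still go undetected? Plant virologists look for the short RNA fragments that hosts cut from viruses. A batch of mostly infected plants can yield too few to register, perhaps because the hosts are doing little cutting.

Structural biologists estimate how many motor proteins coat a cellular filament from the diffraction produced by their regular spacing. Motors that bind but wobble seem scarce. Each measurement carries a hidden condition, whether host processing or good order.

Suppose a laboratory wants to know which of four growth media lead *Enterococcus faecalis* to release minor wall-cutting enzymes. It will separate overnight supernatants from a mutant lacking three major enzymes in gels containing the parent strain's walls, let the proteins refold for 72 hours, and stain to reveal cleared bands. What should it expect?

This method has a hidden condition too, and enzymes that fail it will vanish from the tally. As viruses must be processed and motors aligned, cut walls must come apart. Normal walls probably have too many cross-links for that to happen readily, so all four lanes could be blank, wrongly suggesting that no medium supports release.

Here the condition can be eased. An enzyme unseen on normal walls can clear autoclaved cells of a less cross-linked mutant, such as one lacking its class A penicillin-binding proteins. The laboratory should make that mutant in its own strain, since another's walls may be less digestible, and embed the cells at about 0.2%. It should test them with and without acid removal of their wall polymers, a treatment that assists some enzymes and defeats others.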